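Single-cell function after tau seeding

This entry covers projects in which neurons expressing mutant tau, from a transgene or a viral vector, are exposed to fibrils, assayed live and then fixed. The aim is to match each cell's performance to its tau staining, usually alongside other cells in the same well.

1. Include unseeded tau-expressing wells and check inclusion-negative neighbours' function against them. Neighbours may be affected, since extraction can conceal extensive seed-induced AT8 in P301S transgenic neurons.
2. Try unextracted AT8 with and without seeding first, because reports conflict and your system may differ.
3. When staining separates the conditions, skip extraction and give above-baseline cells lacking inclusions their own early-pathology class. Pooling them with controls could mask dysfunction.
4. When staining is high throughout, as viral overexpression can cause, it cannot identify early pathology. Score only inclusions, using MC1, pFTAA or extraction.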